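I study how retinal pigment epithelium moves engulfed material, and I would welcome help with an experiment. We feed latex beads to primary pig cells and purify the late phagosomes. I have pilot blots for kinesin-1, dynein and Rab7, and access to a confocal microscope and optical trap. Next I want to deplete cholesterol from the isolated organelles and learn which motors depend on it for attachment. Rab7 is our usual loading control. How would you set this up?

Build the comparison on phagosome number, and treat Rab7 as something that may change.

On late phagosomes isolated from macrophages, short cholesterol extraction tends to halve Rab7 and flotillin, yet dynein stays on and loses its clustering. A normalized band reports target retention divided by reference retention, so unchanged dynein over halved Rab7 looks like a twofold gain. Reduced movement suggests motor loss just as wrongly. Results vary among groups, and neither your cells nor kinesin can be assumed to follow this pattern, so measure retention afresh.

1. Establish what stays. Incubate aliquots with 0, 10, 20 or 30 mM methyl-β-cyclodextrin at 22°C for 15 minutes, wash them, and verify depletion by filipin staining. Read OD600 after washing, convert it with a standard curve of your beads, and load equal numbers. Plot kinesin, dynein and Rab7 individually against dose, using linear exposures. Accept a loading control only if its signal per bead stays flat.

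2. Look at where the motors sit. Immunostain phagosomes about 2 µm wide and have someone unaware of the treatments trace 20 or more circumferences per condition. Average intensity should mirror the blot. A preserved average with a reduced standard deviation along the outline points to dispersal, within the limits of optical resolution.

3. Find out how well they pull. Record the proportion moving and their velocities in each direction, then measure time above half-maximal load for stalls of matched force. Fewer moving organelles and briefer stalls at ordinary speeds indicate weakened cooperation. Treat beads coated with each motor alongside them to detect direct drug effects.

4. Test the cause. If extraction both scatters motors and removes Rab7, either could impair transport. Try purified lipophosphoglycan to disperse clusters alone, confirm that cholesterol, Rab7 and both motors persist, and repeat the functional measurements.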